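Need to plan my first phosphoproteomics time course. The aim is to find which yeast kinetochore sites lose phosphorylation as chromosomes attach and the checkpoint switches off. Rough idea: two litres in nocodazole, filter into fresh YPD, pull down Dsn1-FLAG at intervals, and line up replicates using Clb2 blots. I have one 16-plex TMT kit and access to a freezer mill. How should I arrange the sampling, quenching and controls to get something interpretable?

Pilot the release first, filming Mad2-GFP with Clb2-mCherry. After a long arrest, many cells slip, starting Clb2 degradation with Mad2 still at kinetochores, so your samples could mix slippage with checkpoint satisfaction. If that is common, deplete Cdc20 before washout so attachment finishes in metaphase.

Run three biological replicates of five time points, plus one untagged control. Start with 0, 10, 20, 35 and 60 minutes, adjusted after the pilot. Align replicates by Mad2 focus loss and spindle morphology, since Clb2 and Pds1 blots report only APC/C activation.

Kinetochores are scarce, so budget one to two litres per point until you have tested the yield. Filter each sample rapidly and plunge it into liquid nitrogen, because phosphorylation changes during spins and washes. Mill frozen, then thaw into buffer containing protease inhibitors, fluoride, beta-glycerophosphate and microcystin.

Label and pool before phosphopeptide enrichment, keeping 5 to 10% to normalise each site to its protein. Otherwise, checkpoint proteins leaving kinetochores will look like dephosphorylation. Also blot a mock release into nocodazole, though this detects only slippage in drug.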